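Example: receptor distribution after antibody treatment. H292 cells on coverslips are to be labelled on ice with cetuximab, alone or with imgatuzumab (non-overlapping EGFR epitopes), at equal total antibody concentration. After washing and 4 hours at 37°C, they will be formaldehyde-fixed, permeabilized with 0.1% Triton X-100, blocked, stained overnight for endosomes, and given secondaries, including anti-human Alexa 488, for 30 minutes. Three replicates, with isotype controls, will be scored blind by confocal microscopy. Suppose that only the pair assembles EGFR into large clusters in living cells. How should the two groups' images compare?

The anti-human secondary is bivalent and could itself crosslink antibody-coated EGFR into patches. That requires receptors to be free to move, as they are when living cells are stained warm. Here the secondary arrives after formaldehyde fixation, permeabilization and an overnight incubation. Any residual mobility is very unlikely to build large clusters in 30 minutes. The cetuximab-only cells also receive the same secondary, so general patching would appear in them too. The images should therefore reflect the distribution at fixation.

Cells given cetuximab alone should show relatively smooth membrane staining, with some small intracellular puncta from ordinary uptake. Cells given the pair should show larger, brighter Alexa 488 patches and puncta, with less diffuse membrane signal between them, because antibodies against separate epitopes can link receptors into a lattice. Clusters that have been internalized may overlap with the endosomal marker, while those at the surface will not. Isotype controls should be nearly dark.

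Blind scoring should find clearly more large clusters with the pair, and that difference can be attributed to the treatment.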